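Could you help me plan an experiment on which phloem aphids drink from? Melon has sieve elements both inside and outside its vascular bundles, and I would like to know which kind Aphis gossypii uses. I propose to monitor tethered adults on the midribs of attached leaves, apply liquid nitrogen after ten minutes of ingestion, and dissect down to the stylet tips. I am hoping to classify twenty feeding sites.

Build the experiment around pouring on the face away from the aphid. On melon, that is reported to leave stylets embedded more often than pouring on the insect, and without them you have no tips to classify. The procedure does give usable material from partly dissected midribs.

Secure the leaf and tether to a single holder before recording, and turn it so that the feeding aphid is underneath. Solidify the nitrogen with several minutes of vacuum, vent it to melt it, and pour onto the upper surface within about 15 seconds. Cover with powdered dry ice.

Detach the leaf into 95% ethanol for at least two days at −78.5 °C and at least one at −20 °C. After slow warming, examine the feeding side in that ethanol with a stereomicroscope, lit from below. Include leaves with no aphid, as bodies are said to break off readily even when stylets stay.

The quoted yield is roughly one in two or three. For twenty sites, budget 40 to 60 freezes and add a reserve for midrib dissection.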